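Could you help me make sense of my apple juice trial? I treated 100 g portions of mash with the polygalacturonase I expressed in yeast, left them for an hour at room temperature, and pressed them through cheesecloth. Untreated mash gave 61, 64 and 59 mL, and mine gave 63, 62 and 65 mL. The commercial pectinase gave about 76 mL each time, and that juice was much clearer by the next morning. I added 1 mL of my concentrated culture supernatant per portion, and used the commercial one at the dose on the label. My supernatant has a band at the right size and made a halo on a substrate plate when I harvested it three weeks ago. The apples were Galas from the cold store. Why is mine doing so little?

Most likely your enzyme can't cut much of the pectin. Apple pectin is highly methylesterified, and polygalacturonase needs unesterified stretches, like the polygalacturonic acid usually used in plates. Commercial blends include pectin methylesterase and pectin lyase to deal with that. Your 2 mL gain is within the scatter, whereas their 15 mL is real.

Low activity is the next suspect, since a halo takes very little enzyme and yours is three weeks old. It may also work poorly at the mash's pH of roughly 3.5 to 4.

To separate these, compare yours with the commercial product on 0.5% polygalacturonic acid at pH 5 and pH 3.7, and on apple pectin at pH 3.7, following reducing sugars or viscosity loss. Failure on all three calls for fresh supernatant. Activity only at pH 5 means you need a more acid-tolerant enzyme, and failure only on pectin points to methylation.

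Next time, compare yours alone, a fungal pectin methylesterase alone, and both together, alongside your existing controls. Use 5 mL of fresh supernatant for two hours at 30 °C, matching the added liquid throughout, and press with a fixed weight for a fixed time. Mix some juice with two volumes of acidified ethanol too, as a gel reveals remaining pectin. If the pair works, your enzyme just needed a partner.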